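Dear colleague,

An interaction often owes some of its strength to its surroundings, and can vanish when we simplify them.

Consider matriptase, a cell-surface protease. A mutant locked in its uncleaved form gives no signal with dissolved prostasin, its partner, but responds to membrane-tethered prostasin. It probably needs the partner held alongside it.

Or consider a membrane protein that grips a partner on the next cell only when its own cell makes that partner too. Mix cells making just one protein each, and you miss a real complex however often you repeat the experiment.

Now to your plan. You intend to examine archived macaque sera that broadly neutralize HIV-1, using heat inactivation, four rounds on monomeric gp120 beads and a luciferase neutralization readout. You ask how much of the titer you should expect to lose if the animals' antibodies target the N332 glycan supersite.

Your beads also offer a molecule out of its setting, where binding may be weaker. Like dissolved prostasin, gp120 has left its membrane, and like the solitary bait, it lacks its companions. You might see a large loss, or hardly any, and the latter would tempt you to credit another site. Unlike my second example, though, there is no known ingredient to add back. Either trimer preference or different glycans could be responsible.

A small loss will not exclude N332. Human plasmas can depend on that site and resist depletion, although laboratories disagree, and in macaques I can only suspect it. Check by running every serum against our existing single and double glycan-knockout pseudoviruses. Set those results beside the adsorptions, and believe titer losses that recur in at least four strain backgrounds.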